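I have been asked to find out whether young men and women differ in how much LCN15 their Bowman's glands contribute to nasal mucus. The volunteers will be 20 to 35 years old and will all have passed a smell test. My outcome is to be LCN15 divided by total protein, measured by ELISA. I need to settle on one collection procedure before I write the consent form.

I must collect by head-down lavage. A sponge in the olfactory cleft looks more exact, but in such volunteers it gives only about a tenth as much LCN15 per unit protein. Each person will kneel face down, forehead on the floor, while 1 mL of 37 °C saline sits in one nostril for a minute. I will catch it when they stand, freeze it in liquid nitrogen, hold it at −80 °C and assay it at 2.5 µg/mL total protein. Lavage goes on the form for both sexes.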